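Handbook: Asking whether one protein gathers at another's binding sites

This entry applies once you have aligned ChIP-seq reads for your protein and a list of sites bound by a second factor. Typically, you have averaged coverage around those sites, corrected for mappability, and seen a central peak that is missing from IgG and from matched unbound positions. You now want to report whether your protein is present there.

1. Profile matched input at bound and unbound positions, because starting chromatin alone can peak two- to threefold despite those safeguards.
2. Divide ChIP reads per input read at bound positions by the same quantity at unbound positions, canceling recovery bias. Run Fisher's exact test on the four counts. Near one means no detectable enrichment.
3. Above one, look for an input dip, since shrinking denominators mimic binding.
4. Confirm independently, or show that the same antibody gives no enrichment in knockout or untagged cells, because active promoters and highly transcribed genes can exceed input without your protein.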